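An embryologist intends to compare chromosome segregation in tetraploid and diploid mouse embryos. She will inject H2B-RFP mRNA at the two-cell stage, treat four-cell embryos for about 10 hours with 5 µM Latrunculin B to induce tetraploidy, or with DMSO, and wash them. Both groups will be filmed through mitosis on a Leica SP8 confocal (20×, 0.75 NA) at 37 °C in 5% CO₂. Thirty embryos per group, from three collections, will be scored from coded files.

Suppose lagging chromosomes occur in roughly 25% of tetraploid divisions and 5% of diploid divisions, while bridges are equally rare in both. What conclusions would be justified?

I want to know what separates these groups besides ploidy. Both are injected and filmed, but light damage only cancels if they respond similarly. Could tetraploids absorb more or be more sensitive? They receive the same mRNA, and blocking cleavage leaves total DNA and cytoplasm per embryo about the same, so labelling per chromosome should be similar. Imaging would have to add roughly twenty percentage points of lagging in tetraploids while leaving diploids at 5%. I would also expect serious photodamage to cause bridges, fragments or arrest. With bridges equally rare, I find that explanation unlikely.

Next I consider the latrunculin, which DMSO does not control for. Its action on actin is reversible, though, and the scored divisions follow washout. Successful cleavage in the films would itself show that actin function has returned. A lingering effect large enough to raise lagging fivefold seems improbable, although a pulse confined to interphase could test it.

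Then I notice that tetraploids have twice as many chromosomes that could lag. If each kept its diploid risk, 5% of divisions would become about 10%, well short of 25%. The extra opportunities therefore explain only part of the increase. Tetraploid embryos also have half as many cells at the same age, but these rates are per division, so that does not distort the comparison.

I would conclude that tetraploidy induced this way makes divisions about five times as likely to show a lagging chromosome, with no detectable increase in bridges. The pattern is consistent with faulty kinetochore-microtubule attachments rather than general chromosome damage. The films alone do not establish that mechanism or show that every laggard produces aneuploidy, and rare bridges could conceal a small difference, but the main conclusion of increased lagging is justified.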